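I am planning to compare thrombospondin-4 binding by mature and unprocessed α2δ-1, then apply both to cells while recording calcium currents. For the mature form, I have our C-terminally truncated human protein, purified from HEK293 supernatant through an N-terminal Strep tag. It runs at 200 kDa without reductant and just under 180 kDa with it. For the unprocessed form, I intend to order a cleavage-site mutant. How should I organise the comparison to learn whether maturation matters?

First establish whether your "mature" stock is cleaved. Secreted, truncated α2δ-1 can run about 20 kDa lower after reduction while remaining mostly a single chain. The shift resembles loss of δ, but its cause is unknown. You could end up comparing two uncleaved proteins and wrongly deciding that maturation has no effect.

1. Work out what cleavage would allow DTT to remove. Calculate this from your construct's δ portion, which should be around 11 kDa before adding glycans.
2. Blot the stock with and without DTT, using an antibody against a part of δ that your construct retains. Your Strep tag remains on the large chain in either case. If the reduced main band carries δ, it contains uncleaved protein.
3. Stop the gel while the 25 kDa region and smaller products are still on it. Faint free δ beneath a strong δ-positive main band points to minor processing.
4. Weigh the same batch both ways. Incubate one portion in 10 mM DTT overnight at 4 °C and another without DTT, desalt them, and collect linear-mode MALDI-TOF spectra in sinapinic acid. Masses within about 0.1 kDa support one chain, while the predicted loss supports cleavage. Compare the spectra with each other, because glycans can add tens of kilodaltons to the sequence mass.
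5. Require the blot and spectra to agree. If they conflict, repeat under denaturing conditions, since a surviving disulphide can keep cleaved δ attached. Neither measurement precisely quantifies processing.
6. Choose the comparison accordingly. If the stock is mostly cleaved, order the mutant, verify it in the same way, and titrate the two side by side. If it is mostly uncleaved, as I expect, you first need a demonstrably processed preparation.

Uncleaved soluble protein still binds thrombospondin-4 and gabapentin, so your stock remains useful for binding assays. It may not reproduce the mature subunit's channel regulation, however, and should not represent that form in your recordings.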